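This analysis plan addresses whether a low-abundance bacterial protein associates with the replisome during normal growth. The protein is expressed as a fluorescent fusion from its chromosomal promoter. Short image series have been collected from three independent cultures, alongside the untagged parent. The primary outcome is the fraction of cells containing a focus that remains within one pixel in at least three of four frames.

The comparator will be unfused fluorophore expressed from the same promoter and translation signals. Such strains can show stationary, fork-like foci in around 30% of cells when untagged cells show under 1%. Because reports are mixed, this background will be measured locally. Binding will be inferred only if the fusion's fraction exceeds it by more than replicate variation, and called replication-associated only if that excess disappears in non-replicating cells. Tagged replisome subunits of known stoichiometry will define the detection limit, and any negative result will be stated against that limit.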